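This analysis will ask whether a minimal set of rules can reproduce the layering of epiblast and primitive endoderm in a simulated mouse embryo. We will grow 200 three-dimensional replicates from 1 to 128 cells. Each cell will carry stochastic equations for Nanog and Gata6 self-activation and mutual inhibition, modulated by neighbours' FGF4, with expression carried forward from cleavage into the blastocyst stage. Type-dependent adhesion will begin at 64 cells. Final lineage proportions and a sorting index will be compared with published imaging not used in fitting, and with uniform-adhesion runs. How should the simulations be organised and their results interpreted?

If I imagine this giving a misleading success, my first suspect is the expression state entering the blastocyst stage. A mutual-inhibition switch is sensitive to where it starts, and the model might generate convenient Nanog and Gata6 levels that real cells never have. The uniform-adhesion runs would share that history and so could not expose it. But would that change the answer? The question is whether these rules can generate layering, and producing their own starting state from one cell is part of that test. Noise and FGF4 feedback should also correct moderate imbalances. It would take a hand-tuned early bias to undermine the claim, and none is described. Perturbing the levels at about 32 cells would show how broadly the result holds.

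I would next wonder whether a good sorting score could hide the wrong shape. Differential adhesion can wrap one population around another, whereas real primitive endoderm lies on the cavity-facing surface. An index counting only like neighbours would score both highly. That is a matter of reading the output properly, since the saved coordinates show the difference directly.

I would therefore go ahead, freezing parameters, fate thresholds and the sorting index before looking at the held-out imaging. I would run the 200 replicates to 64 cells, then branch each into type-dependent and uniform adhesion with matched mean strength, following both to 128 cells on a realistic timescale. I would compare distributions of lineage proportions, sorting and layer position with stage-matched embryos, using inner cell mass cells only. I expect the gene circuit to set proportions and adhesion to drive segregation, with uniform runs staying mixed. Agreement with the imaging, including geometry, would show that these rules are sufficient within the model, without showing that embryos must use them.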